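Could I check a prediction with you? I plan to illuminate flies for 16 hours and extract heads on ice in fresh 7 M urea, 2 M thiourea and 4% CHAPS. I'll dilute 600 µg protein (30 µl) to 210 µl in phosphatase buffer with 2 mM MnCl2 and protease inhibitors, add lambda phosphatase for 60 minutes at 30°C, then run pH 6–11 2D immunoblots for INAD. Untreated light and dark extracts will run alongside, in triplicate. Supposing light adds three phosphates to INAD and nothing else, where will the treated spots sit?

I first wonder whether the phosphatase survives the extraction buffer. Taking 30 µl to 210 µl is a sevenfold dilution, leaving 1 M urea, about 0.29 M thiourea and 0.57% CHAPS. That might slow the enzyme, but it is far milder than the original mixture, and CHAPS helps keep the substrate soluble. Thiourea binds Mn²⁺ only weakly, so the cofactor should remain available provided the protease inhibitors are EDTA-free.

Could capacity run out? At an average of 50 kDa, 600 µg is roughly 12 nmol of protein, carrying perhaps a few nanomoles of phosphate. A typical few hundred units of enzyme can turn over a few hundred nanomoles of model substrate per minute. Even a hundredfold slower rate on proteins in this mixture would clear that within the hour. The released phosphate would reach only tens of micromolar, too little to stall the reaction.

I also consider carbamylation, which would push spots towards the acidic end and offset dephosphorylation. Fresh urea at 1 M and 30°C should generate, roughly, no more than tens of micromolar cyanate in an hour. That reacts too slowly to add even one charge to much of the INAD, whereas removing three phosphates takes away about six negative charges in this pH range.

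So I expect the treated spots to shift towards the basic end, undoing the three-phosphate shift and lining up with the most basic, unphosphorylated INAD position at essentially the same molecular weight. If dark INAD is unphosphorylated, they will coincide with the dark spots. If it carries basal phosphates, lambda phosphatase will remove those too, and the treated spots will sit correspondingly further to the basic side. I'd exchange all samples into the same low-salt focusing buffer so their positions are comparable.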